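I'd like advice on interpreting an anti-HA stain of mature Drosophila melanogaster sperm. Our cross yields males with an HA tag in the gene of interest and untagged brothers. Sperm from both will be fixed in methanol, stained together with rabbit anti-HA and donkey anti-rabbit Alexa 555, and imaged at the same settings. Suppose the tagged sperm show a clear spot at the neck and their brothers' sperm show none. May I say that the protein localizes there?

Yes, that result would place the tagged protein at the neck.

The concern with such spots is that most goat and donkey IgG secondaries can produce one by themselves in mature fly sperm. It matters when the only support is overlap with a centriole marker, or a blank control in spermatocytes or early spermatids. In those circumstances I would send you to a chicken IgY or alpaca VHH secondary.

Your untagged brothers already answer the concern. Their sperm are at the same stage and receive the same primary and secondary. If either antibody were making the spot independently of HA, it would appear in them too. An occasional IgG conjugate is clean, so a blank result with a donkey reagent is believable.

Carry out the work as you intended.

1. Confirm the genotypes, and collect mature sperm from the seminal vesicles of males of similar age.
2. Fix and block both groups together. Stain them from the same antibody dilutions, with equal incubation times and washes.
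3. Choose an exposure that does not saturate the tagged sample, and use it for both.
4. Code the slides and select sperm heads by their DNA stain before looking at the HA channel.
5. Record the presence and intensity of the neck spot in several males of each genotype, and repeat with an independent preparation.
6. Present the two genotypes side by side with the same display range, and give the secondary's product and lot numbers in the methods.

Include untagged sperm in each later run, as you would for any epitope tag. They test the anti-HA as well as the secondary, which makes them more informative than simply omitting the primary. If the comparison comes out as you describe, keep your donkey secondary and report the neck localization.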